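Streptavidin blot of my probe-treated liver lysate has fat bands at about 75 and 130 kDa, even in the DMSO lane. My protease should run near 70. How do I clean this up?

Those are almost certainly endogenous biotinylated enzymes, which are abundant in liver. Pyruvate carboxylase runs near 130 kDa, and the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylase run near 75. Streptavidin binds them directly, so extra blocking or washing won't help.

With your current probe, I'd deplete them before labelling. Rotate 1 mg of native lysate with about 50 µL of washed high-capacity streptavidin agarose for 30 to 60 minutes at 4 °C, repeat with fresh beads, then add probe to the supernatant. The order matters, because the beads would also remove biotin-labelled protease. Leave out any protease inhibitors that hit your enzyme's class.

On the next blot, compare untreated and depleted lysate, each with DMSO, probe, and inhibitor followed by probe. Your band should need probe and disappear with inhibitor. Use a 7.5% gel and run the 50 kDa marker near the bottom to open up that region. Loading 10 to 20 µg and shortening the exposure will also narrow the bands. Block with BSA, since milk contains biotin.

If depletion isn't enough, these are the good alternatives:

- A fluorescent version of the probe avoids the problem entirely and is best if you'll do this routinely. If yours has an alkyne or azide handle, just click on a dye instead of biotin and scan the gel.
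- With a good antibody, you can capture the labelled proteins on streptavidin and blot for your protease. The carboxylases still come down, but the antibody won't see them. Remove free probe first, as it competes for the beads.
- If the protease is cytosolic or microsomal, homogenise fresh liver gently in isotonic sucrose without detergent and spin at 10,000 g for 10 minutes. These carboxylases are mitochondrial, so most will pellet, though frozen tissue leaks them.

If the background clears but no band appears, spike purified active protease into the lysate, if you have some, to distinguish low abundance from failed labelling.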